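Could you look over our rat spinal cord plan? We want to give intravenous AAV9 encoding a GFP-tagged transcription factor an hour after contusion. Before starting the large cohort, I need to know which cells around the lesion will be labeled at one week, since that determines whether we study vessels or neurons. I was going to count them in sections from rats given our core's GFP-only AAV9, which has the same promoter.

Those counts could commit you to studying the wrong cell type. In mice a week after stroke, intravenous PHP.eB labeling is about half endothelial with plain GFP, yet mostly neuronal and about 1% endothelial with NeuroD1-GFP under the same promoter. Rat cord, AAV9 and your factor may or may not behave that way, so test them directly.

Assign about three contused rats to each vector, and inject intravenously at one hour with the dose intended for the main cohort. Give the reporter to a healthy group too, to see how much the contusion changes labeling.

At day 7, take sections at matched distances from the lesion center. Stain for GFP, your factor, NeuN for neurons and CD31 for endothelium. For each rat, divide the GFP-positive cells of each type by all GFP-positive cells.

If vessels look dark with your construct, one reasonable check before calling them negative is to isolate endothelium regardless of fluorescence and measure cargo RNA.

Choose between vessels and neurons using the rats that received the transcription factor.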